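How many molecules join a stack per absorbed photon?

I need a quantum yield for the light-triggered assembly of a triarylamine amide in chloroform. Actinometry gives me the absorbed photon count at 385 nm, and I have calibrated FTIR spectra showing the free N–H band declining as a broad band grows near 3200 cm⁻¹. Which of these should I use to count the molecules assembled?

People usually convert free N–H loss into bonded molecules, but after photo-oxidation that gives only an upper bound. Radical cations at a few percent alter several times as many molecules spectroscopically, probably by mixed-valence association, so deducting them is insufficient. Bands at 3200 and 1566 cm⁻¹ indicate these species, though assignments are tentative enough to check against EPR kinetics. Divide the apparent gain in bonded molecules by absorbed photons and write "at most". Establishing any hydrogen-bonded assembly requires 3290 and 1655 cm⁻¹ growth exceeding a dark control, plus promptly measured structural evidence.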